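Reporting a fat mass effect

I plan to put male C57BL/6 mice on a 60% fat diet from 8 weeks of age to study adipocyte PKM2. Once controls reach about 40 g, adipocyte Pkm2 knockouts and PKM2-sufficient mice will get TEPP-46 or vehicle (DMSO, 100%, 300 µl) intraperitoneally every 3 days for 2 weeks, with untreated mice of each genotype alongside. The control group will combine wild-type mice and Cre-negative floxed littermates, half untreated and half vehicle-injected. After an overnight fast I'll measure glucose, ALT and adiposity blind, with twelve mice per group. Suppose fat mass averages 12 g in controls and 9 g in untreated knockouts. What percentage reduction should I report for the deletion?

The tempting calculation is (12 − 9)/12, or 25%, so let's ask what could make that wrong. Silent loxP sites should matter little, and background or microbiome differences in the wild types are avoidable by using littermates.

The larger problem is that half our controls receive DMSO, while these knockouts receive nothing. In a 40 g mouse, 300 µl of neat DMSO is about 8 g/kg, approaching the acutely lethal range, and we give it about five times. We should expect peritoneal injury, reduced feeding and fat loss, possibly with deaths. Blinding cannot reveal that, and a pooled mean of 12 g looks perfectly normal.

If injected controls lose 3 g, as a rough illustration, our average conceals 13.5 g in untreated mice and 10.5 g in injected mice. The deletion's effect would then be 33%.

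So we shouldn't report 25%, which probably understates the reduction, and we cannot recover the true figure from the pooled mean. We need 100 × (1 − 9/F), where F is the mean fat mass of untreated Cre-negative floxed littermates. Our pool may contain only three of those, so let's make them a full group, keep vehicle controls separate, and reformulate TEPP-46 in a tolerated vehicle before starting.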